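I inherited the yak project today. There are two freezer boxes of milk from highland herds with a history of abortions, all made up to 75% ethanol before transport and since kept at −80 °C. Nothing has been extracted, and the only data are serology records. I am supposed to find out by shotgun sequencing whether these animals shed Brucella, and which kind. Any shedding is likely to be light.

My main obstacle will be yak DNA. If I extract everything, I should expect upwards of 95% host reads, and a light shedder could look negative.

Can I still lyse the host cells selectively? My instinct says ethanol will have damaged the bacteria and the nuclease will take their DNA as well. But damage need not mean total loss, and HostZERO can still bring out scarce Brucella in milk stored like this. I'll start there. That rests on a single species and kit, with no fresh milk benchmark, so I'll split a few samples and deplete only half of each. I'll also run clean milk and ask our containment lab for some spiked before the ethanol goes in.

At the bench, I need 4 mL of thawed, well mixed material to get 1 mL of milk. I'll pellet it at 16,000 × g, get all the supernatant off, and resuspend in 200 µL of PBS. Depletion has to finish before I break the bacteria open, which means 3 minutes of bead beating at 50 Hz with the mill precooled. A tiny yield won't alarm me. Anything under 2 ng/µL goes into TruSeq Nano as a flat 50 µL.

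Kraken2 will give me candidate reads, and BLAST will check them. I'll commit both boxes if depletion lifts target reads per million well clear of background. That rate times millions of reads sequenced predicts my total. Supposing it were 25, I'd need 40 million reads to reach the roughly 1,000 for species, and 160 million for the 4,000 that point to a strain or close relative. After mapping, my call will be the candidate genome with the fewest SNPs per covered base.

Each kit gets a sequenced blank, or I could mistake reagent Pseudomonadaceae for enrichment. I'll leave some milk untreated too, since I will lose free DNA and may undercount Staphylococcaceae, Moraxellaceae, rare families and resistance genes.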